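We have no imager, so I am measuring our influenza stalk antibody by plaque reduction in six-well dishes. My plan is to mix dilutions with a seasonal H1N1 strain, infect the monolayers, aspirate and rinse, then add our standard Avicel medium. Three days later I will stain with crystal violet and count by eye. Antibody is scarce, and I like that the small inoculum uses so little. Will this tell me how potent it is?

Budget antibody for the overlay, at the full test concentration in each well. Visible plaques require repeated rounds of spread, and a stalk antibody may act mainly during those rounds. Rinsing it away could make it seem several times weaker, perhaps tenfold.

If you must cut something, the premixing step is the better candidate. Evidence for that is limited and comes from focus assays, so first run continuous, overlay-only and rinse-away dosing in triplicate. Drop premixing if the first two give the same EC50 within replicate variation.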